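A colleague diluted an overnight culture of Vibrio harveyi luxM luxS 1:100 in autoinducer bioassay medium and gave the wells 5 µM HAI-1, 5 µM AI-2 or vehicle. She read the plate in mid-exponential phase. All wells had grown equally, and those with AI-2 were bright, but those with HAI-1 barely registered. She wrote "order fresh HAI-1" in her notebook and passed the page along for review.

Hold the order. This early, expect HAI-1 alone to give about 0.1% of the AI-2 light, because the unoccupied receptors keep phosphorylating the shared relay. Test your stock by adding 0.1 µM to 0.25 µM AI-2, where active HAI-1 can double the blank-corrected light per unit of optical density.

Base expectations on every signal present at the reading. This mutant still makes CAI-1, so bright overnight "HAI-1 only" wells may contain two signals. That explanation is unproven and laboratories' results differ, so read your next plate both early and late.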